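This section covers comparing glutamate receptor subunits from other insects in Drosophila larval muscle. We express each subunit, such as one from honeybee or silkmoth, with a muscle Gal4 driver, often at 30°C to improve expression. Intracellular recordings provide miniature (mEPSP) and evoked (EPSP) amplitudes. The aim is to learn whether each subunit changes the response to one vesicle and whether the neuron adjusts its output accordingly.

1. **Always include heterozygous driver-only larvae.** At 30°C, the driver can take about a third off quantal size and add about half to quantal content. Against wild type alone, even an inactive subunit could appear to weaken receptors and trigger compensation.
2. **Raise all genotypes together at every temperature.** Include wild type and the undriven transgene. Choose 25°C when expression allows, since compensation is more dependable there, although the driver can still have an effect.
3. **Compute mean EPSP divided by mean mEPSP for each junction.** This estimates quantal content and exposes changes that a normal EPSP conceals.
4. **Examine driver against wild type first.** This shows how far the baseline is already compensating. The sizes above have a narrow evidential basis, so our own measurements take priority.
5. **Test each subunit against the driver.** Do not also demand a difference from wild type, because failed compensation can put quantal content right at the wild-type value. Compare undriven transgenes with wild type to catch leak and insertion effects.
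6. **Express size and content as fractions of the driver values, m and q.** Their product approximates the relative EPSP. For reduced m, compensation is complete when q ≈ 1/m and partial when q lies between 1 and 1/m. At q ≤ 1, nothing further has been added.
7. **Keep two explanations for a fall in q alone.** The subunit may reduce baseline release or remove the compensation that the driver had induced.
8. **Repeat failures at 25°C and verify expression.** Impaired receptors plus heat can prevent compensation, while cooling can hide a phenotype simply by weakening Gal4.
9. **Run a positive control before reporting defective homeostasis.** A known receptor impairment of similar severity must be compensated under the same conditions. Record input resistance and bouton counts too, because heat can lower both.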